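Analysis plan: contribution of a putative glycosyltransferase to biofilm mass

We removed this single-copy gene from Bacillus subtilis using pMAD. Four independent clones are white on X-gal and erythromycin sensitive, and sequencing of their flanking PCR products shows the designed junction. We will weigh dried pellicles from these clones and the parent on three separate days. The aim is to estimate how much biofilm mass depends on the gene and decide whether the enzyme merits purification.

**Strain eligibility.** No clone enters the analysis until the gene is shown to be absent from its whole genome. During pMAD construction, even a single-copy gene can end up with a copy at another locus. Our existing checks cover only the native site and vector markers. An expressed copy could preserve pellicle mass and lead us to abandon a relevant enzyme.

We will test colony-purified clones by PCR with both primers inside the deleted sequence, avoiding homology arms, retained coding ends and stretches shared with paralogs. Eligibility requires no internal product, a product from parental DNA, a blank no-template reaction, and amplification of an unrelated locus from the same clone DNA. We will also confirm the junction with primers outside the arms and plasmid loss by backbone PCR.

Positive clones will be restreaked, retested from fresh DNA and excluded if still positive. Displaced copies have been noted only briefly, so we assume no particular exclusion rate.

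**Estimation.** For each eligible clone, we will divide pellicle mass by the same day's parental mass and report the mean ratio and its spread.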